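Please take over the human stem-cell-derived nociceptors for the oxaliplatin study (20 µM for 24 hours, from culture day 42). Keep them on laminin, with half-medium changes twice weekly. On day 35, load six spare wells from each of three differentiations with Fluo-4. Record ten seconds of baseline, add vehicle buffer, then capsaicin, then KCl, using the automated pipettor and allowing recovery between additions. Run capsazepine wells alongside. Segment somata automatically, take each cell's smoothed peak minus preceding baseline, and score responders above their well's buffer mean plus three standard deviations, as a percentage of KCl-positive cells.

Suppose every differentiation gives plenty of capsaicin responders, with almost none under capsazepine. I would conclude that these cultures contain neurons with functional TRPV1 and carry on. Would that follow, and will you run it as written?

Capsaicin imaging is most familiar from primary rodent sensory neurons, which are mature, firmly attached and rich in TRPV1. Stem-cell-derived nociceptors can be less mature, express little TRPV1 and grow in clumps, so we should ask whether those differences could produce your result falsely.

Weak expression would cost us responders, and we are supposing plenty. Spontaneous calcium transients or a mechanical response to pipetting could add false ones, particularly as ten seconds is a short baseline and picking a peak favours upward noise. However, the buffer addition goes through the same pipettor and the same calculation, so our threshold already reflects those effects. Drift or a stronger response to the second addition might escape that comparison, but would also appear in the capsazepine wells, which are almost silent.

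Could capsazepine simply be silencing the cells? It can inhibit voltage-gated calcium channels, but we score only cells that still respond to KCl, so general suppression is a poor explanation. A capsaicin response that disappears under its antagonist in otherwise responsive cells points strongly to TRPV1. Non-neuronal cells and overlapping somata could distort the percentage, as could incomplete recovery before KCl. Still, soma segmentation, the KCl requirement and the recovery intervals make it unlikely that these create a large false neuronal population in three differentiations. Your claim also needs no exact percentage.

That leaves timing and carryover. Capsaicin can desensitise or damage neurons, but we are using spare wells, so the study cultures never see it. Day 35 is a week before dosing, which is reasonable for a check that the cultures have acquired this function. You are not claiming that every cell is a mature nociceptor, or predicting how they will respond to oxaliplatin.

Yes, the conclusion would follow, and I would run it as written. With that pattern in every differentiation, the risk of an artefact is small, and I would be quite confident that these cultures contain neurons with functional TRPV1.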